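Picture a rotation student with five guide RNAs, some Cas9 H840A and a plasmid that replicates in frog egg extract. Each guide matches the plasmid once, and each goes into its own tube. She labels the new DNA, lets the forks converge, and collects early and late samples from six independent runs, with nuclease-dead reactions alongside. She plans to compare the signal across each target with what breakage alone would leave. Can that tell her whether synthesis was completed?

Yes, it can. You may remember that trouble arises when five Cas9 nickase targets sit in tandem on one molecule. Collapse becomes efficient, but completion can vanish, probably because bound Cas9 gets in the way, although that mechanism is unproven. Now look at her tubes. Each holds one guide with one match, so no plasmid carries a stack of Cas9. She has nothing to redesign, and we can go through the ordinary analysis.

First, she confirms the routine details. The complexes should have gone in for the last ten minutes of licensing, and the fragment used as a loading control must lack the target for that tube.

Second, she runs the early samples undigested. Every collapse makes one linear daughter and one circle, so the collapsed fraction is f = 2L/(L + C), with L and C the two monomer signals. If something overlaps the linear band, she takes f = 2(1 − C/C₀), where C₀ is the highest circular signal in the control. She does this separately for each guide, remembering that quick repair hides some collapse.

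Third, she recovers the two-hour DNA with phenol–chloroform, because the big repair products would be lost on a spin column.

Fourth, she digests it, divides the target fragment by the loading fragment, and divides again by that ratio in the nuclease-dead reaction.

Finally, she compares the answer with 1 − f/2, corrected for how well the plasmid replicated. Suppose a guide collapses forks on a fifth of the plasmids. She would get 90% of the control signal with no repair at all. That leaves a narrow window in a noisy assay, which is why her six runs are useful.

A signal reliably above that line shows completed repair synthesis. If she cannot distinguish it from the line, she has not detected repair, and repressor-protected nicks would provide a more sensitive positive control.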